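How can a spore with almost none of a chemical appear full of it? Dipicolinic acid is often estimated by boiling bacterial spores and measuring the liquid's ultraviolet absorbance. Mutants lacking it can still read high, because unidentified substances absorb there too. A detector cannot tell who altered its light, and a plain buffer blank won't reveal impostors.

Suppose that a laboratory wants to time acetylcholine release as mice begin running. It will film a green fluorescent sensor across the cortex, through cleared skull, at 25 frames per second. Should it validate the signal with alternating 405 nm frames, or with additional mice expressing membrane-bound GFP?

Here too, something native shares the target's wavelengths. Blood absorbs the sensor's light, so a drop in blood could pose as release. In green calcium imaging through cleared skull, running can trigger a fast rise and slow decline that also appear without the indicator. The rise may reflect constricting vessels, and 405 nm correction cannot be counted on to remove it.

For acetylcholine this remains a suspicion, which the GFP mice would test. Unlike a spore control, this one must glow, since blood acts by dimming existing light. Match expression pattern, surgery, speed and processing, and credit release only where the sensor clearly outstrips GFP. Keep those mice even with glass windows, which largely abolish the fast artifact but spare the slow.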